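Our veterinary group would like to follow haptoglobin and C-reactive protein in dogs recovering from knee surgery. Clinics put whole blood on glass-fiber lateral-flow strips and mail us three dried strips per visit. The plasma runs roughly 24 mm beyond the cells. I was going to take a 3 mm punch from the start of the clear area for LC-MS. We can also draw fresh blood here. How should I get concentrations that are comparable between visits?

Replace the punch with a long piece taken farther out. The 5 mm nearest the cells can give close to double the protein per area found elsewhere, without any visible hemolysis. A small change in punch position could therefore look like a change in inflammation.

The evidence comes from a little human blood on one strip design, so map canine samples first. Run triplicate strips from at least two dogs, assay successive 5 mm sections, and see where unnormalized recovery per area levels off. Unless that suggests another window, extract the full width from 5 to 20 mm past the red-cell edge. Hold those positions fixed, because yield still slopes downward between them. Convert area to volume with a factor calibrated against matched liquid dog plasma.

Where proteins move together among a visit's replicates, multiply each response by (mean total protein of those replicates / that strip's total protein). Retain the raw results, and avoid scaling across visits, since total protein can really change after surgery. Confirm that both markers have coefficients of variation below 20% and consistent strip-to-liquid ratios across several dogs.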